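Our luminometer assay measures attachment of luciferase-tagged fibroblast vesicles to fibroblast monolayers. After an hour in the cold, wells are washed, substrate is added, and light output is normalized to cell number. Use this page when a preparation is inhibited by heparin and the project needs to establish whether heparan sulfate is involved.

Most people would first try heparinase with a standard curve ending just above the untreated signal. However, heparan sulfate can restrict the binding of heparin-sensitive vesicles. Removing it from fibroblasts or their vesicles may yield about 2 to 2.5 times as much light, well beyond that curve.

1. Extend standards from 0.1 to 5 times control, and choose settings on digested pilot wells. This matters most, because detector saturation or substrate depletion flattens gains.
2. Incubate monolayers for one hour at 37°C with heparinase I (1.2 milliunits/mL) and III (0.6 milliunits/mL). Run buffer and chondroitinase ABC wells to reveal nonspecific effects.
3. Stain for remaining chains and test a ligand that depends on them, to show that the enzymes worked.
4. When treating vesicles instead, use half-strength enzymes overnight at room temperature. Repurify alongside mocks, equalize counts and compare light per particle, since altered reporter activity mimics altered binding.
5. Average ln(treated/mock) over independent runs and exponentiate, because the effects are ratios. Values reliably above one support a barrier.

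This behavior is not consistent across laboratories. Recheck it whenever the vesicle source or recipient changes, and assess uptake separately.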